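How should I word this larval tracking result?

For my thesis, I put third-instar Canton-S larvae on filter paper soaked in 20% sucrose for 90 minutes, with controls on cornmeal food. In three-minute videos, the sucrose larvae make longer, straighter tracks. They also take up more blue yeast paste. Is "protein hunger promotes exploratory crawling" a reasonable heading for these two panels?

The customary argument treats extra yeast feeding as proof that protein hunger caused the longer tracks, but your treatment creates two needs at once. Sucrose at that strength removes water from larvae, and they typically drink about twice as much afterward.

Run the experiment again with these groups, timed to finish together:

1. Keep controls on cornmeal throughout.
2. Give a second group 90 minutes on sucrose and then 15 minutes on plain water.
3. Leave a third on sucrose for the full 105 minutes.

Rinse them all quickly and identically, because a soak could rehydrate the third group. Film them, and use siblings to measure drinking and yeast intake, so that each behavior gets its own test.

Expect the second group to crawl much like the controls despite still lacking protein. That would implicate water balance, though it would not measure dehydration directly. Any remaining gap could be nutritional.

If you cannot repeat it, write that faster crawling may reflect osmotic thirst, protein hunger or both, and that your design cannot separate them. Give the yeast panel its own heading about protein appetite.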